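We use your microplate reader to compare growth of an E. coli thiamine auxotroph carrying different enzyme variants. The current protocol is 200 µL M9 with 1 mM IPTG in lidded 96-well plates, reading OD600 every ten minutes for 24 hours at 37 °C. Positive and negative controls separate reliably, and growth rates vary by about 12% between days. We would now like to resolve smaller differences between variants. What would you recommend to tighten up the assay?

Your assay is working well, so I'd start by normalizing each growth rate to a reference variant on the same plate, which cancels much of the daily variation. Run three independent colonies per variant in randomized triplicate wells on three days, treating wells as technical replicates.

Before those runs, compare no IPTG with 10 to 100 µM. Cells need only traces of thiamine, so at 1 mM IPTG even a poor variant may make enough for full growth. Use the lowest level, possibly zero, where the positive control grows well and the negative doesn't.

Standardize precultures, wash twice in thiamine-free M9 to limit carryover, and start at OD600 0.01. Use one batch of medium, fill the outer wells with water, and shake between reads. Fit log-transformed, blank-subtracted readings over the same exponential OD window.

If variants overlap even uninduced, try a lower-copy vector. For gaps of only a few percent, compete variants in one culture and follow their ratio by sequencing.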